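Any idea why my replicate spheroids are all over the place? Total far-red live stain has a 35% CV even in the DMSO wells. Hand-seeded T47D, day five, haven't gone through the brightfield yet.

Most likely the spheroids differ in size, since total signal tracks cell number and T47D clumps and settles during hand seeding. Open the DMSO brightfield images and plot total signal against area, then work through these in order.

1. If signal follows area, it's seeding. Pass the cells through a 40 µm strainer, remix the reservoir before every column, and spin the plate at 200 g for three minutes. A trend in pipetting order points to settling.
2. If the outliers have satellites, poor focus or bad outlines, it's measurement. Fix the mask or z range, and exclude wells with fibers or missing spheroids using one rule for the whole plate.
3. If similar spheroids differ in brightness, it's staining. Add dye from one 2x mix, and allow longer to equilibrate if intensity rises with read order.
4. If the outer wells stand out, suspect evaporation and fill the perimeter with PBS next time.

You may be able to rescue this plate using background-subtracted mean intensity, but report area alongside it so you don't hide drug effects on growth. For the next run, image before dosing, aim for a diameter CV below 10%, and normalize each spheroid's growth to its own starting size.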